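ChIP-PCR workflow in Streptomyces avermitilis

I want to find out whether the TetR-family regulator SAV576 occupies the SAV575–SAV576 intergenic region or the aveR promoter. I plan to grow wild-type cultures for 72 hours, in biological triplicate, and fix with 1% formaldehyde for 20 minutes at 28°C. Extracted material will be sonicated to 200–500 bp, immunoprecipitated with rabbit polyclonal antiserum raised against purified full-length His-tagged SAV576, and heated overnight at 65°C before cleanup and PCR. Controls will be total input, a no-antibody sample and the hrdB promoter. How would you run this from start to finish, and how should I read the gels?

Let's ask what makes a band: any template surviving the washes. Without binding, we would still get some background, which excessive cycling could make look convincing. However, that should also appear at hrdB or without antibody, so our controls cover it provided PCR stays below saturation.

Could the antiserum capture another TetR protein? That protein would need both shared accessible epitopes and substantial occupancy at our target. TetR proteins diverge considerably outside their DNA-binding domains, so this is an unlikely source of strong, selective enrichment. A deletion strain would test it directly, if available.

We would grow and fix as planned, quench with 125 mM glycine for five minutes, wash cold, lyse with protease inhibitors and sonicate, checking for 200–500 bp fragments. After clarifying and preclearing, we save input and incubate equal portions overnight at 4°C with or without antiserum. We capture on protein A beads, wash stringently, elute in SDS and reverse crosslinks overnight at 65°C, including the input. After RNase, proteinase K and cleanup, we amplify roughly 100–200 bp products for about 25–28 cycles alongside diluted input.

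On the gels, input should give all three products. A reproducible target band, enriched over hrdB relative to input and faint or absent without antibody, indicates SAV576 occupancy within a few hundred bases. If only the intergenic region is enriched, we report occupancy there and none detectable at aveR at 72 hours. Similar bands everywhere mean background, while no immunoprecipitated bands means checking protein recovery before concluding absence.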